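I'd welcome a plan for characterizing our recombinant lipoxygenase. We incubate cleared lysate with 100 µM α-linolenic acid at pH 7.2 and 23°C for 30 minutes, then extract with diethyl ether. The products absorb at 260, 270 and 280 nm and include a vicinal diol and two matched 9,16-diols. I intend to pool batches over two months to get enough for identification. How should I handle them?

The customary choice is to pool everything in methanol, which wrongly assumes that nothing reactive can be left. Your profile suggests the 15,16-epoxytriene, a leukotriene A4 analogue that apparently lasts long enough for some to reach the ether extract. As your pool ages, methanol would gradually replace it with two 9-methoxy-16-hydroxy isomers in equal proportions. You could spend weeks identifying compounds your enzyme never made.

1. Work up each batch with minimal acid, remove the water and evaporate unheated.
2. Profile a little that day, limiting methanol contact during reduction and esterification.
3. Hold each batch in about 1 mL of dry acetonitrile at −80°C, using argon-flushed amber vials with PTFE-lined caps.
4. Set aside a small methanol control.
5. Before pooling, reanalyze both by silica HPLC and GC/MS. An equal pair of mass 410 as silylated methyl esters, increasing only in the control, signals that epoxide survived.

The epoxide has only been inferred from its products, and acetonitrile storage has not been validated. Use your same-day profiles to judge whether the batches have held up.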